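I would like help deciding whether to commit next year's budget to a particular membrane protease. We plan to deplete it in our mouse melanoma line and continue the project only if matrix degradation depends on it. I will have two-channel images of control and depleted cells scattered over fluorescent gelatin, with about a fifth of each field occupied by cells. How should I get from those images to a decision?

Most people would first count spots under each degrading cell, and that could make you drop an important protease. In a mouse melanoma line lacking Coronin 1C, depleting MT1-MMP cuts spots away from cells more than tenfold. Fewer cells degrade, yet those that still do have only slightly fewer spots beneath them. Your line may differ, so measure both places, without pooling them.

1. Plate equal numbers for the same time, and add a cell-free coverslip to estimate false spots.
2. Subtract thresholded cell area from field area to obtain the open area.
3. Calculate the percentage of cells with underlying spots, underlying spots per degrading cell, and outside spots per open area.
4. Compare all three between control and depleted cells, checking distant spots against the blank.

A fall in distant spots shows dependence but leaves their origin open. Before budgeting for secretion work, track cells on the same gelatin to assess possible footprints, and test conditioned medium for the protease.

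Keep the project if depletion reproducibly lowers any of these readouts, even when local activity barely changes.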